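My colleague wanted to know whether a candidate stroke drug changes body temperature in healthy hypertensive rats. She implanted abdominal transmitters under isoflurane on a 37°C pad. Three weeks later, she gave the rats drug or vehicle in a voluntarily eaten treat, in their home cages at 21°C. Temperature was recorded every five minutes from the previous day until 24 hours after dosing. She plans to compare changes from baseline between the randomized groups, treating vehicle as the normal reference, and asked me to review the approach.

Her approach is sound. The concern with isoflurane, a warming pad and a 21°C room applies to the hours immediately after surgery. Anesthesia dilates skin vessels and reduces heat production, and temperature control can remain impaired after waking. Rats taken off the pad can then fall to about 34.5°C in roughly 45 minutes, even when they receive only vehicle. In that setting, a control group cannot be assumed to represent normal temperature.

These rats had surgery three weeks before dosing and ate their doses while awake. Any postoperative cooling ended long before the baseline recording began. There is no anesthetic dip to allow for, and she can carry out the ordinary analysis.

1. She should inspect the traces for signal dropouts and impossible readings, applying the same exclusion rules to both groups.
2. She should subtract each rat's temperature at the matching clock time on the previous day from its readings after dosing. This accounts for individual differences and the daily rhythm.
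3. She should average those changes over a window chosen in advance from the drug's expected duration of action, giving one value per rat.
4. She should compare those values between drug and vehicle, reporting the mean difference and its 95% confidence interval. The rat is the unit of analysis, because successive readings are not independent.
5. She should plot absolute temperatures over time for both groups, so that readers can see the onset, size and duration of any response.

The vehicle curve should follow the usual daily pattern, perhaps with a brief rise from the activity around feeding. A fall in the treated group relative to that curve can reasonably be attributed to the drug. She has no need to add recovery mats or adjust the readings for anesthesia, and I recommended that she go ahead as planned.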